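An enzymologist expects more nuclear extract to give more DNA repair activity. Yet on a little immobilized DNA, activity can fall as extract is added, probably because other proteins cover the substrate. Purified standards behave perfectly. Whatever travels with a sample can obstruct a reaction that works on clean material.

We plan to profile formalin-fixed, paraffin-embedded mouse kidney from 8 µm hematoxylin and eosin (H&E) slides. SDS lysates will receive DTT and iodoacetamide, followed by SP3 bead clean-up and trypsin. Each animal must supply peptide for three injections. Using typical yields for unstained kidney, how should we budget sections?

Here too, a cleaner material sets expectations, although extra ingredients may depress the reaction's output.

| Role | Repair assay | Kidney |
|---|---|---|
| Clean reference | Purified enzyme | Unstained tissue |
| Probable interferer | DNA-binding proteins | Eosin |
| Shortfall | Activity | Peptide |

The budget may therefore leave too little for three injections. In human brain, reducing and alkylating directly in H&E lysate can cost up to 80% of the peptide. Kidney needs checking.

Change the order before counting sections, since cleaning first restores roughly normal yield in brain. Bind proteins to beads in 70% acetonitrile, wash twice with 70% ethanol and once with acetonitrile, and only then reduce, alkylate and digest. Pilot both orders on matched stained and unstained kidney, measure peptides fluorometrically, and budget from the measured stained yield.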